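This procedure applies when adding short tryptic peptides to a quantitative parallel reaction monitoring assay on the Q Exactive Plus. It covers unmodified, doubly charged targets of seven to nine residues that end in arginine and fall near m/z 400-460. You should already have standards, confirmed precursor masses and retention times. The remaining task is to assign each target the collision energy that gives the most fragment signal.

1. Select direct CE and inject first at 10, the instrument's floor, because these targets usually respond best at 10-12. NCE 27 converts to about twice that, so searching nearby misses the best region.
2. Raise CE by 2 per injection until signal clearly decreases, because occasional peptides need more energy.
3. Plot individual and summed fragment areas. Accept a curve that only descends, since extra energy probably just destroys useful ions.
4. Keep the strongest setting. Label a maximum at 10 as being at the instrument limit, because lower energies cannot be tested.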